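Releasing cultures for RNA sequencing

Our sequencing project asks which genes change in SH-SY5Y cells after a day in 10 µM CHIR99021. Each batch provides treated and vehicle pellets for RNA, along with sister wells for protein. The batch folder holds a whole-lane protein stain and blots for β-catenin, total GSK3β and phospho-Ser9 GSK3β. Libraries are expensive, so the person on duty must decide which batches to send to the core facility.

1. Do not require total GSK3β to match vehicle, and state on the release form that it may fall. Under these conditions, CHIR99021 can lower the kinase's abundance as well as its activity. Demanding equal bands can discard properly treated cultures and favor weak responders, distorting the final gene list.

2. Assess loading from the whole-lane stain. A protein that responds to the drug cannot tell you how much lysate was loaded. If the stain and all bands fade together, check loading, transfer and degradation before judging the batch.

3. Calculate each target separately as fold change = (treated band/treated stain) / (vehicle band/vehicle stain). Using the batch's own vehicle limits the influence of differences between culture days.

4. Release the batch when loading is comparable and β-catenin exceeds the cutoff from step 6. GSK3 normally promotes β-catenin breakdown, so accumulation is the expected sign of inhibition. Fainter GSK3β alongside it fits a drug response.

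5. File phospho-Ser9 for information only, because the drug competes with ATP and works without that modification. If you quote phospho/total, give both underlying values. Losing a third of the total, for example, would raise the ratio by half with the phospho signal unchanged.

6. Before the first release, set the β-catenin cutoff from several independent pilot batches at this dose and duration. There is no universal value, so place it beyond the variation among vehicle replicates. Ideally, confirm the pilots by AXIN2 induction or a Wnt reporter.

7. Test the rule. It must pass confirmed batches and fail comparisons of one vehicle with another, or it cannot separate treatment from noise.

8. Treat a reproducible GSK3β decrease as supporting evidence, and do not make it compulsory without validating that here. Its typical size and mechanism are unsettled, and it cannot be assumed for short exposures or other inhibitors.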